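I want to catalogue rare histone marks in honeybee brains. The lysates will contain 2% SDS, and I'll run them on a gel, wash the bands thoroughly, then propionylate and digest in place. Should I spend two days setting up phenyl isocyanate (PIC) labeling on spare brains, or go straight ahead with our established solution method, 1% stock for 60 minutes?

Most people would worry about SDS reaching the spectrometer, but your gel and washes remove it. My concern is that your method was established on a different kind of input. A cleanup can contribute impurities of its own, and if these react with a label, less is left for the sample.

Here the cleanup is the gel. Whether it really consumes PIC is unproven, but histone peptides extracted from gels label incompletely under your conditions, and I'd suspect the same in bees. With part of every signal diverted to an unlabeled form, your catalogue could lose its rarest entries.

Take the two days, and begin with a stronger reaction, because merely prolonging the weak one may not help. Keep formic acid out of the extraction. For each 10 µl of peptides at pH 8.5, add 3 µl of fresh 5% (v/v) PIC in acetonitrile, working in the hood, and allow 90 minutes at 37 °C. Run your old recipe alongside, search with PIC as a variable modification, and compare the labeled share of several abundant peptides. It should be higher with the stronger treatment.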